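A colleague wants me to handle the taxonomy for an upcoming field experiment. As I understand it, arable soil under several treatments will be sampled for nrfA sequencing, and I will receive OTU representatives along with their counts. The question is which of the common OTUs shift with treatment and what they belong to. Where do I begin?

I begin with the references. Ordinary FunGene lineages will call many of those common, shifting OTUs nothing more than Bacteria. Far fewer go unclassified with a database labeled by clade, though I cannot say whether the labeling or the closer sequences deserve the credit, or that the names are more accurate.

My database will have both features: nrfA sequences of established clade, including soil clones, with each sequence's clade written before every rank. After running mothur's Wang classifier, I will give the clade and deepest supported taxon. Anything matching only clones I will report as a clade, never as an organism.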